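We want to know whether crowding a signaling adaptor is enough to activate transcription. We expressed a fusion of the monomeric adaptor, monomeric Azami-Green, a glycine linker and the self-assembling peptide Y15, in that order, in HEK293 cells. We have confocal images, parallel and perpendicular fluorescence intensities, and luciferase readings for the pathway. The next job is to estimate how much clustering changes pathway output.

A hasty estimate could report that clustering does nothing when the adaptor has barely clustered. To see why, follow the measurements back to their causes.

Any effect on luciferase first requires the tags to join into β-sheets. Y15 can do this poorly at the extreme C-terminus, where it sits here. Rebuild the fusion as start, Y15, short glycine linker, cargo, stop. If the adaptor needs a free N-terminus, use start, cargo, linker, Y15, HA epitope, stop. Retain all fifteen residues. This rule has narrow support and no known mechanism, so compare both layouts with the original at matched expression.

Next consider the light. Polarized excitation selects similarly oriented fluorophores, and fluorescent proteins rotate little before emitting. Packed together, they pass energy to differently oriented neighbors, which depolarizes the emission. Subtract untransfected-cell background from the parallel and perpendicular channels to obtain I∥ and I⊥, and correct detector bias with the factor G. The polarized excess is I∥ − G·I⊥. There are two perpendicular directions, so dividing by total emission gives the anisotropy:

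r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥).

Assembly should therefore lower r relative to untagged cargo and a control whose tag has a strand-breaking central proline.

Energy transfer needs only close neighbors, whereas a visible punctum needs many molecules in one place. That larger structure appears to require cross-linking through the cargo's own oligomerization. It follows that this monomeric fusion may look diffuse even when it works. Diffuse signal with low r suggests unresolved clusters, while unchanged r suggests failed assembly. Confirm by pelleting lysates, in which controls should remain largely soluble.

Finally, compare luciferase between a verified assembling fusion and its proline control at equal expression. If the question requires large granules, co-express tagged tetrameric Azami-Green as a scaffold in both groups. The estimate will apply to solid-like assemblies and cannot stand in for reversible clustering.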